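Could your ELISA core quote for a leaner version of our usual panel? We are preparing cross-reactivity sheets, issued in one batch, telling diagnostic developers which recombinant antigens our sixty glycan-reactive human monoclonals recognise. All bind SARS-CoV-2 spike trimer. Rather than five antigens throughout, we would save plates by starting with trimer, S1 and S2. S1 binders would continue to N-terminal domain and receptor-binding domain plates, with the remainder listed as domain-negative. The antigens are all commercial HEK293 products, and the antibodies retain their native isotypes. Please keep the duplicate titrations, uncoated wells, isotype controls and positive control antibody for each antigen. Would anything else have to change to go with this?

An S1 well registers binding to one recombinant preparation, with the glycans it acquired during production. The sheets would turn a negative in that well into a statement about two other products, which developers may use in their assays. That requires everything recognisable on the isolated N-terminal and receptor-binding domains to be present and accessible on S1.

Is it? The amino acid sequences are contained in S1, so the shortcut has some logic for peptide epitopes. These antibodies, however, recognise glycans, and sequence does not fix those. Site occupancy and processing depend on the surrounding protein, enzyme access and production conditions. An isolated domain can carry different proportions of oligomannose, complex or sialylated structures. It may also coat the plate at a different glycan density, which matters for weak, multivalent binding, particularly by any IgM in the set.

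Does the common HEK293 source close the gap? It removes gross differences such as insect versus mammalian glycosylation, but does not make separate constructs alike. Nor does universal trimer binding help, since the trimer is another glycosylation context. Even S2 binding cannot exclude the other domains, because the same glycan can occur on several fragments.

The controls are worth keeping. Duplicate titrations address noise and concentration effects, while uncoated wells and isotype controls expose background. Each positive control shows that its antigen is present and detectable, but not that S1 carries the glycan a given monoclonal needs. An antibody could therefore be truly S1-negative, bind the receptor-binding domain product, and be reported as negative without ever meeting it.

What would be saved? The full panel is 300 antibody-antigen combinations, and the lean version is 180 plus two per S1 binder. Every omitted combination becomes an unmeasured claim. Spot-checking a few antibodies would not vouch for others with different specificities, and with the sheets issued together, staging delivers nothing earlier.

We should quote for all sixty antibodies against all five antigens, with the existing controls, so that every negative on the sheets is a measured one.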